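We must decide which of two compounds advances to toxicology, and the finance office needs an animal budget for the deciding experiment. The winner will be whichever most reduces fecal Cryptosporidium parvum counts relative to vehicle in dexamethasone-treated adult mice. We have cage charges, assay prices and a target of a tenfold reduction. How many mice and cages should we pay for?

Most people would first budget one cage per mouse, making every animal an independent replicate. Consider, though, how the counts arise.

A recorded count reflects untreated output multiplied by the fraction remaining after treatment, and reads zero below the detection limit. Controls must therefore shed at least ten times that limit for a tenfold reduction to be measurable. Isolation can lower output several-fold to tens of times and leave roughly four in ten controls negative. Both compounds may then read near zero, making their ranking mostly noise.

Housing in fours helps preserve that range, at a calculable cost. With individual variance σ² and within-cage correlation ρ, the mean of m cagemates has variance σ²[1 + (m − 1)ρ]/m. For fours, therefore, multiply the independent sample size by 1 + 3ρ. If you needed ten mice per arm and ρ is 0.2, budget sixteen in four cages. Try other correlations too.

Randomize and analyze by cage, separating mice only briefly for sampling. Evidence for the housing effect's size is thin, so also fund a pilot housed in fours.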